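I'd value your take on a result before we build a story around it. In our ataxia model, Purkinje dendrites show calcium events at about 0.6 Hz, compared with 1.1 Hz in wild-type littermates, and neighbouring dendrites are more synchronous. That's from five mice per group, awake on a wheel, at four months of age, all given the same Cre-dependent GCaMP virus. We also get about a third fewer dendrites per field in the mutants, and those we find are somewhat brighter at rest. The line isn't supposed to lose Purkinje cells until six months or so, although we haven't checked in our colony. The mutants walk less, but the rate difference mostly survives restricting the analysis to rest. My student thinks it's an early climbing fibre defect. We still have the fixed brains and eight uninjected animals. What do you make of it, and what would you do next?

My best bet is that the mutant Purkinje cells are already unhealthy, so I wouldn't claim a climbing fibre defect yet. Fewer, brighter dendrites could mean early degeneration with raised resting calcium, or GCaMP overexpression that mutants tolerate poorly. Either could hide events and lower your measured rate. Merging neighbouring dendrites during segmentation could also reduce counts and distort synchrony.

Start with the fixed brains. Stain for calbindin and count Purkinje cells per millimetre of layer, blind to genotype, inside and well outside the injection site. Measure molecular layer thickness and look for GCaMP-filled nuclei. Loss in both places suggests earlier disease in your colony, while loss confined to the injection implicates virus or surgery. Normal counts suggest a labelling or detection problem. Add VGLUT2 to measure climbing fibre terminal density and height.

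Meanwhile, compare rates at rest in dendrites matched for brightness and signal-to-noise, and recompute synchrony at matched distances against rate-preserving shuffles, treating mice as replicates. Check that both groups were imaged equally long after injection, since strong viral expression can kill nearby Purkinje cells within weeks. Your construct may allow much longer.

Save the eight uninjected animals until you have that histology. Assuming they include both genotypes, I'd record complex spikes extracellularly, awake, at four months, then take their brains as virus-free controls. A rate near half of wild type would support your student, particularly if Purkinje cells look intact. Normal rates would point to dendritic calcium signalling or the indicator, and I'd then repeat imaging with less virus. In that case, first follow the same cells every few days in a pilot, and schedule recordings to finish several days before any swelling or loss would begin.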